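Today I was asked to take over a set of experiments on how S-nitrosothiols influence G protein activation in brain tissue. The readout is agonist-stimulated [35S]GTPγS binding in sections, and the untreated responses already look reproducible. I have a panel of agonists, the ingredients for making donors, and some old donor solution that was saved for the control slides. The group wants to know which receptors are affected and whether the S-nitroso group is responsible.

I will treat the saved solution as an unknown and base the specificity argument on thiol reversal and more than one fresh donor. It is tempting to call spent donor a blank, but even a flat absorbance trace says nothing about what its products do. S-nitrosocysteine exposed to air and light for two days can silence receptor responses almost completely. Fresh donor is selective, boosting muscarinic signaling and weakening P2Y12 and lysophosphatidic acid signaling. The wrong reference could scramble that pattern.

First, I will make donor at the last moment from equal volumes of 100 mM thiol, 100 mM sodium nitrite and 150 mM HCl. After ten dark minutes, it gets 1.5 volumes of 100 mM NaOH and a concentration check near 335 nm.

Second, sections will spend their hour of GDP loading in 0.5–1 mM fresh donor, old solution at the same dilution, pH-matched vehicle or plain buffer. I must exclude light and dithiothreitol and include 1 mM EDTA.

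Third, each group needs agonist-free sections, because fresh donor can increase basal labeling. I will divide each group's agonist-minus-basal signal by the untreated agonist-minus-basal signal and multiply by 100.

Fourth, I will judge the old solution across the panel, with adenosine A1 as a sentinel because fresh donor scarcely touches it. If every response collapses, that suggests nonspecific interference and the solution cannot be my control. If it behaves like buffer and vehicle, it can.

Fifth, I will add 1 mM reduced glutathione during radioligand labeling, expecting fresh-donor effects to disappear.

Last, I will compare a second fresh S-nitrosothiol with nitroprusside and 8-bromo-cGMP. Reversible changes unique to S-nitrosothiols would favor S-nitrosylation without ruling out S-thiolation.

The warning about aging rests on one donor aged one way. I do not know how fast the inhibition appears or whether thiols undo it, so I cannot assume a younger stock or added thiol solves it.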